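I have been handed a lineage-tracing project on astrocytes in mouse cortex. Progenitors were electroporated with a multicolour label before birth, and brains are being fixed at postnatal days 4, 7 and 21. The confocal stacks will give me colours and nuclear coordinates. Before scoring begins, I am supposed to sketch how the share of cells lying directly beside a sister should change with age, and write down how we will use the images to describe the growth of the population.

My first impulse is to draw a curve that falls with proliferation. But the number of pairs also depends on how fast they break up, and sisters disperse less as cortex matures. Formation and separation slow together. I should draw a flat line near 20%, since a falling one would undershoot day 21 severalfold.

I will assign sisters using colour combinations rarer than 2% and distances under 600 µm, checking that limit against my rarest labels. Those closer in three dimensions than a nuclear diameter, around 6 µm, count as doublets. Each mouse gets one value, 100 × cells in doublets / labelled astrocytes scored.

That only describes arrangement, so I need Ki67 or EdU for growth. I will request EdU injections either 24 or 48 hours before fixation on days 4 and 7. Spacing between positive sisters should widen with the longer delay and be narrower in older pups.

The idea that sisters stall rests on fixed samples, and small age differences could exist. I will plot individual animals and vary my distance cutoff.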